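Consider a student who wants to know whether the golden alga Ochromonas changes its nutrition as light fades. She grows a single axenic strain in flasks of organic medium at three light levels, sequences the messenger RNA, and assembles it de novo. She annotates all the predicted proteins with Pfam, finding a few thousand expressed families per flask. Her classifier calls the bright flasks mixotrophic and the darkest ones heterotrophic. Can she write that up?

Think about when such calls become fragile. In a seawater sample, transcripts from many organisms are mixed, and we sort them into species by matching them to a reference database. Whatever the reference lacks can drop out of the bin and look unexpressed. A different database can then reverse the predicted mode, which is why field samples deserve binning against two.

But her flasks contain one strain, and she annotated the whole assembly. No transcript had to match a species reference to be counted. There is no binning to repeat, so comparing EukProt with PhyloDB would add nothing here.

She can proceed in the ordinary way. She confirms that each profile meets the model's completeness rule, keeps the selected features, enters zeros for undetected ones, and uses the scaler fitted to the training data. Then she checks that replicate flasks agree and reports the calls by light level.

So yes, she can write it up as a predicted change from mixotrophy to heterotrophy as light declines, under the conditions she tested.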